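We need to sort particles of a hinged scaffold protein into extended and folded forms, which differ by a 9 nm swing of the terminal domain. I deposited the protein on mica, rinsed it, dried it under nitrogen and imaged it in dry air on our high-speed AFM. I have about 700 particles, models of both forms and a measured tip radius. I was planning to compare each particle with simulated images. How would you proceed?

Match each particle directly against static images of both models, rendered with your measured tip and pixel size. Search over position and plausible flat-lying orientations, keep the form with the highest correlation, and leave near ties unassigned.

This approach becomes unreliable when molecules move between scan lines, because the fit then chases ragged edges instead of the domain. Your proteins are dried onto mica, so every line samples the same pose. There is no reason to simulate that motion or train a network on it. Go ahead with your plan.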